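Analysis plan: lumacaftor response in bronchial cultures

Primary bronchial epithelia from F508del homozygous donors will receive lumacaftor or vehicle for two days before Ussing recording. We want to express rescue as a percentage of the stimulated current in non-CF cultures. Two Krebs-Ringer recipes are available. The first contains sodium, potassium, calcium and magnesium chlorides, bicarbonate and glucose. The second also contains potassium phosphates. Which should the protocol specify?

The first recipe has no phosphate, and the endpoint is current through corrector-rescued F508del-CFTR. Without phosphate, lumacaftor-treated epithelia give roughly 2.5- to 4-fold less stimulated current. Wild-type current does not detectably change, so dividing by the non-CF value should leave that shortfall in the final percentage. The drug could look weak while the controls look normal.

The Ringer will therefore contain 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Sodium will stay in the apical bath, since the effect probably involves sodium-coupled phosphate uptake, and 10 μM apical amiloride will suppress sodium channel current.

After stimulation, we will add CFTRinh-172 and take the fall in current as each insert's value. For each donor, rescue will be calculated as 100 × mean treated value ÷ mean non-CF value, with the vehicle percentage shown alongside. Every table will state the recipe, because the percentages are specific to that buffer and are not necessarily physiological.

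The protocol will specify the second recipe for all groups.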